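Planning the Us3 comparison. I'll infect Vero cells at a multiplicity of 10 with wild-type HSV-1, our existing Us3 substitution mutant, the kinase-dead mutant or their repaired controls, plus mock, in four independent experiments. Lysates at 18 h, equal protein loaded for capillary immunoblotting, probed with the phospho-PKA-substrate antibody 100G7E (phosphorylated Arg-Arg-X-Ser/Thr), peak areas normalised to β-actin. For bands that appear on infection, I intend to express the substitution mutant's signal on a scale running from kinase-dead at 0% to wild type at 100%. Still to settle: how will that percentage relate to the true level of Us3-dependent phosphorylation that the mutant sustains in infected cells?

Let's imagine that our percentage turned out wrong although the repairs matched wild type and actin looked even. Where could the error have hidden?

We might first suspect the antibody, which also sees sites phosphorylated by PKA and other cellular kinases. But infection-induced signal that doesn't need Us3 activity is present in the kinase-dead sample, and our scale subtracts it. Any host phosphorylation triggered by Us3 is still Us3-dependent. To mislead us, the substitution would have to induce a separate background of its own, and we have no reason to expect that. We just need bands with a clear gap between wild type and kinase-dead.

Next, a band could weaken because there is less substrate. At a multiplicity of 10, virtually every cell is infected, and Us3 mutants generally express viral proteins fairly normally in Vero cells. Halving a signal this way would take roughly a halving of substrate, which is unlikely across several bands. A viral protein measured in the same lysates would cover what actin can't see.

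Finally, the detector could compress strong peaks, making an intermediate mutant look too close to wild type while every repair still agreed. That requires overloading or depletion of the chemiluminescent substrate, which is avoidable at ordinary loadings. Mixing wild-type and kinase-dead lysates equally should give about 50%, and would check our scale directly. Saturation of the sites inside the cell is a different matter, because a weakened kinase that still fills them by 18 hours really does sustain full phosphorylation.

So, with the usual phosphatase-inhibited lysis and peaks in the linear range, our percentage should track the mutant's true Us3-dependent phosphorylation approximately one for one, for the sites this antibody sees at 18 hours. We can go ahead and report it band by band, remembering that it measures accumulated phosphorylation and need not equal relative catalytic activity.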